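An RNA hairpin aimed at a gene that flies don't possess can still activate the energy sensor AMPK in their neurons, possibly by putting the silencing machinery to work. Controls expressing no hairpin make such activation look gene-specific.

Likewise, delivery particles carrying no tag can register in a luminescent tag assay, perhaps because their proteins stimulate the detection enzyme. Particle-free blanks miss this. Both controls discard an active accompaniment together with the feature under study.

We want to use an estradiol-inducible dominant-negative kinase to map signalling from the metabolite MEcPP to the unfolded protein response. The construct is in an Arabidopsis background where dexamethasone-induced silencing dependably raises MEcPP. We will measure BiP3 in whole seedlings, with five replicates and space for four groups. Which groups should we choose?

Blocking the pathway requires an accompaniment too, and its effects will be assigned to the block unless a control also receives it.

| Case | Feature | Accompaniment | Matched control |
|---|---|---|---|
| Flies | Gene loss | Hairpin expression | Targetless hairpin |
| Assay | Tag | Particles | Untagged particles |
| Plants | Kinase block | Estradiol | Stressed parent on estradiol |

A fall caused by estradiol would wrongly place the kinase in the pathway. That risk is real: estradiol can blunt BiP3 induction in the parent itself, even though silencing and MEcPP are unaffected.

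Start with the parent and the kinase line, each given dexamethasone plus vehicle or dexamethasone plus estradiol, all on one schedule. Unstressed baselines can wait. Implicate the kinase only if its line's log2 drop clearly exceeds the parent's.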